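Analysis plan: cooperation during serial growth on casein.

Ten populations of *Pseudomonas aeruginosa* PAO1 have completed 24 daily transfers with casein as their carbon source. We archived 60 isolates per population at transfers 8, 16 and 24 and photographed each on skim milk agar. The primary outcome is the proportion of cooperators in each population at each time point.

Halos arise mainly from LasB activity, but casein growth also needs a secreted aminopeptidase. Mutants lacking RpoS exploit that enzyme while clearing milk normally, so photographs alone overcount cooperators.

All isolates will therefore be plated beside wild-type, lasR and rpoS controls on ammonium-free M9 with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen source (24 hours, 37°C). Halo-positive isolates with absent or marginal growth will be provisionally reclassified as cheaters. Because supporting evidence is limited, we will verify a subset of every class, apparent cooperators included, by rpoS sequencing, casein monoculture and competition.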